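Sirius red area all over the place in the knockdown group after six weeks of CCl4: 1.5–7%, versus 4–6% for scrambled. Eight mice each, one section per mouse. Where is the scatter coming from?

The likeliest source is uneven knockdown between mice. Your scrambled group is fairly tight, and sampling or CCl4 problems should generally scatter both groups. Plot each animal's residual target mRNA or protein against its Sirius red area. If the least fibrotic mice have the best knockdown, you probably have a real effect with variable delivery. If you used AAV, check vector genomes too, since a target expressed in stellate cells can fall simply because there is less fibrosis.

Sampling comes next, as one section can misrepresent a liver. Recut the two highest and two lowest animals first. If their ranking changes, measure two or three lobes from every mouse, stained in one batch. Analyse whole sections blind at a fixed threshold, excluding capsule and large vessels. Hydroxyproline on frozen tissue gives you an independent check.

Uneven injury is third. Look at dosing records, cage and centrilobular damage on H&E, plus ALT if you have plasma. Little injury in the low scorers suggests missed doses or, if it tracks knockdown, reduced CCl4 activation. Check Cyp2e1 before calling that antifibrotic.

Next time, use one experienced injector, dose CCl4 by current weight and harvest at a fixed interval after the last dose. For now, keep all eight animals in the analysis and show individual points, since one or two mice could account for that range.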